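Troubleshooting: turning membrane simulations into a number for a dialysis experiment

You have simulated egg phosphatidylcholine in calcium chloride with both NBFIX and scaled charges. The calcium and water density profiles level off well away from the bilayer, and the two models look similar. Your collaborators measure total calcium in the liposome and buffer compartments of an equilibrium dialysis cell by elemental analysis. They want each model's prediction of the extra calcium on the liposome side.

Integrate the profiles you already have to obtain a surface excess.

Similar profiles are a trap when the question is how many ions directly coordinate lipids. NBFIX weakens that contact while hydrated ions remain at the same depth, and only a count of ions near lipid oxygens exposes the difference. Elemental analysis, however, registers every calcium ion, whether it is coordinated, separated from the lipid by water or in the diffuse layer. The profiles include all of these, whereas a contact count would discard part of the requested quantity.

1. Drop the equilibration period, and confirm that calcium keeps exchanging between the interface and the solution during the remainder.
2. Center the bilayer in each frame, and compute calcium and water number densities across the whole box, in particles per cubic nanometer.
3. In the flat region farthest from the membrane, divide the calcium density by the water density to obtain the ratio r. The bulk concentration is 55.5 M × r, and it corresponds to the buffer compartment.
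4. Calculate the excess per unit area of one leaflet as Γ = ½ ∫[ρCa(z) − r ρwater(z)] dz, integrating over the full box. The subtracted term is the calcium that the same water would hold as plain buffer, and the half accounts for the two surfaces.
5. Multiply Γ by the area per lipid to get excess ions per lipid. Multiply that by the moles of lipid exposed to calcium to predict the extra moles in the liposome compartment.
6. Repeat the calculation on consecutive time blocks to estimate the uncertainty.
7. Plot the excess against bulk concentration for each model, and compare with the dialysis data at the same buffer concentration.

If the two predictions agree within their uncertainty, report that the models agree on total calcium accumulation.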